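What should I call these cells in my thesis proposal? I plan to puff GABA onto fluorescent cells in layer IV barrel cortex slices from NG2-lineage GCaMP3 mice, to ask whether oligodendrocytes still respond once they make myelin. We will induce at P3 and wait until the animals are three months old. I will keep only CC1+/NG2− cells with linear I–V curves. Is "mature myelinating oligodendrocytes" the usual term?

Write "putative differentiating oligodendrocytes, selected by live GCaMP3 fluorescence." In one line of this kind, and possibly others, layer IV cells chosen that way pass both of your tests but have no myelin basic protein (MBP), even at three months. A linear curve and CC1+/NG2− staining separate them from precursors without showing that they make myelin, and waiting for adulthood does not fix that. Since your question concerns myelin, fill each cell with biocytin, stain for MBP afterward, and reserve "myelinating" for those whose own processes join MBP+ sheaths.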